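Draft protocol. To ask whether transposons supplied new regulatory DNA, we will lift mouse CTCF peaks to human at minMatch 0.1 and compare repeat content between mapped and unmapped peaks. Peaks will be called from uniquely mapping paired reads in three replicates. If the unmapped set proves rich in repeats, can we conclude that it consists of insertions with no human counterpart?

Comments. Misplaced reads are the usual fear with repeats, but keeping only unique mappings largely deals with that.

More troubling is that one program's silence decides membership of the group under study. Programs that seek matches each discard different candidates, so what one leaves behind partly reflects its own rules.

Your unmapped set will therefore contain peaks with human counterparts that these chains omit. Enrichment would describe liftOver's failures, and you could mistake shared ancestral sequence for new insertions. Require failure in two independent alignments before calling a peak non-alignable:

1. Obtain Ensembl EPO, and convert coordinates so that the assemblies match.
2. Query every peak, accepting one or more bases aligned to human bases.
3. Inspect flanking gene order for some rescued peaks, since pooling sources also pools false alignments.
4. Repeat the enrichment test on peaks that both sources miss, labelled "not alignable by either method".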